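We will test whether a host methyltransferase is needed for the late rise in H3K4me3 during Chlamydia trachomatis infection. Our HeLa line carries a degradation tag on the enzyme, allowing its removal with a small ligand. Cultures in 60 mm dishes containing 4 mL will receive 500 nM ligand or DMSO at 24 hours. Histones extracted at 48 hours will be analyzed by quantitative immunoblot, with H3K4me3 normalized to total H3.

The primary contrast will be the infected-minus-mock difference with ligand versus the same difference with DMSO. Starting degradation through a medium change would leave this contrast legitimate but give it less signal to work with, since feeding at that hour itself curbs hypermethylation. A blot containing only refed samples would give no sign of this.

Dishes will therefore keep their medium. We will dilute 4 µL of 0.5 mM ligand, or DMSO, in about 100 µL removed from the dish, return it and rock. Unhandled dishes and dishes given only new medium will accompany each replicate, infected and mock, at equal density and volume. All eight lysates will share a gel.

Before evaluating the ligand, we will require an infection-induced rise in the unhandled pair. We will express the rises in the refed and DMSO pairs as fractions of it. The first measures suppression by feeding in this line, and the second checks our dosing approach, which has not been directly validated.

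We will confirm enzyme depletion and image sister cultures for bacterial load and the proportion of hypermethylated nuclei, because a weaker band could reflect poorer bacterial growth and averages over responding and nonresponding cells.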